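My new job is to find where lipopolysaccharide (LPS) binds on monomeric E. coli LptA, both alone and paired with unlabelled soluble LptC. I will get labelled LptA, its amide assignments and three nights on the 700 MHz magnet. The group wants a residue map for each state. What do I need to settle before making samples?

The ligand comes first. I am tempted by rough LPS because it is simpler, but I could spend all three nights seeing no binding, even if I added detergent. Smooth LPS does give mappable shifts in these proteins at 0.8 mg/mL. I'll ask for laboratory-purified O157:H7 material, as I can't assume a catalogue bottle behaves alike.

Does its O-antigen spread the LPS out, or is the difference chemical? That is unresolved, and I needn't resolve it. I also mustn't equate better dispersal with more monomer, because the material still aggregates. I won't fit a Kd.

Each state needs a blank spectrum and a buffer-addition control. My first dose will be 0.1 mg/mL, and I'll divide peak heights by the blank's before pipetting again. Some proteins that bind sugars or membranes lose peaks wholesale. If mine did, I could claim only a domain, and less LPS might not rescue the map.

Provided the heights last, I'll climb to 0.8 mg/mL and map clusters above two standard deviations, looking especially at the LptC interface.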